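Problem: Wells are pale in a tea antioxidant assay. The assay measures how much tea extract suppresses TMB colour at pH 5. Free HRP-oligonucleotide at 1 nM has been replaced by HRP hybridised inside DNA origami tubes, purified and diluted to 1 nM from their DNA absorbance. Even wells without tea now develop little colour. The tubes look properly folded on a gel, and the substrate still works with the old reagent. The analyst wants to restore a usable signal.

Colour comes from working enzyme, whereas DNA absorbance comes from every tube, occupied or empty. Confinement may also alter catalysis, although the proposed mechanisms remain hypotheses. Matching molarities therefore need not match rates. Even with four capture strands, tubes at pH 5 can give about a fifth of the free conjugate's rate with o-phenylenediamine, and less with TMB. Conversely, HRP in well-loaded closed cages can work about nine to ten times faster than free enzyme with ABTS at pH 7.5. Experience varies between laboratories, and the deciding factor is unknown, so the essential remedy is to measure your own preparation.

1. Prepare a 1 nM free conjugate reference containing empty origami that cannot capture enzyme. Match pH, salts, solvent, TMB and peroxide to the tube wells, and omit tea.

2. Alongside it, test loaded tubes at roughly 0.1, 0.3, 1, 5, 10, 20 and 40 nM, using independent loadings.

3. Include origami without capture strands that has gone through loading and purification. A little leftover free HRP can dominate the signal, so improve purification if this control develops appreciable colour.

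4. From blank-corrected initial slopes in the linear range, calculate r = (tube slope / origami concentration) / (reference slope / conjugate concentration).

5. Use tubes at 1 nM divided by r. For example, an r of 0.1 would call for 10 nM. Occupancy is already included.

6. Confirm adequate colour at your normal reading time before returning to tea samples.

7. Calculate the picomoles needed as nM × µL per well × wells / 1000. Add pilots and repeats, then divide by purification recovery. If you must order first, 10–20 times the free concentration is only an unmeasured allowance for TMB.

Extra substrate is unlikely to rescue the signal, because Michaelis constants change moderately at most. If your design has just one capture strand, provide several, since a single strand can cost about threefold in rate compared with four.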